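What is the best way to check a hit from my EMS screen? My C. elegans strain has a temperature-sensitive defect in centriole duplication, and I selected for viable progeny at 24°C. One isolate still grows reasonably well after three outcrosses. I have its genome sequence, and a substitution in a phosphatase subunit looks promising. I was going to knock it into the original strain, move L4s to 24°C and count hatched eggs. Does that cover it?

Add some slightly cooler plates, because 24°C alone could make you discard a real suppressor. Your screen selected a whole genome, and helpful variants can remain after three outcrosses. On its own, your substitution might improve centriole duplication too little for embryos to survive at 24°C, yet rescue clearly at 23.5°C. It is unclear how often this happens, and the right offset has to come from your own strain.

1. Make the knock-in you planned, keeping independent lines. Also restore the normal sequence in the isolate, and put the substitution into wild type to see what it costs.
2. Take the unedited parent down from 24°C in 0.5°C steps until some embryos hatch. A modest gain in function should be visible there.
3. Choose the assay temperatures before scoring any edits. Start with 24, 23.5 and 23°C, extending the range if the parent's threshold is lower. Report all of them.
4. Include the parent and isolate beside the edited lines every time. Put a probe next to the plates, since an incubator display can be off by the very difference you are testing. Shift the same stage for the same duration.
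5. Score each mother as embryos hatched divided by embryos laid, and compare strains held at the same temperature.
6. If the substitution lowers viability in wild type, multiply the two single-mutant viabilities. Values of 0.20 and 0.80, for example, predict 0.16 for the double mutant without interaction.

If reversion removes rescue, the isolate needs your substitution. If the knock-in rescues only on cooler plates, it is a partial suppressor by itself, and better survival in the isolate suggests help from its background. Check that the independent lines agree, and score centriole duplication directly if you can. Give up on the hit only if reversion does nothing and the knock-in fails even around the parent's threshold.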